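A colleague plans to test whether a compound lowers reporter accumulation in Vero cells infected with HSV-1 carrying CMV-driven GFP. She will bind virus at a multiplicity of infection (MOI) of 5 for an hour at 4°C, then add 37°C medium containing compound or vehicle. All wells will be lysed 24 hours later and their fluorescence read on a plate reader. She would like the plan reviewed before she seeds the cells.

The thing to consider in a cold-binding design is whether the result depends on cells starting expression together. They do not start together. After warming to 37°C, HSV-1 reporter onset stretches over more than three hours, with the middle half of the cells starting over about an hour, even when nearly all are infected. Early lysates taken close together therefore blend cells that are visibly expressing with cells that are not.

For such a time course with this reporter in Vero cells, I would recommend warming to 39°C, which does most to narrow the spread, and raising the MOI to 20.

This plan, however, has a single harvest at 24 hours. The onset window is short beside that wait and will be long past. She is comparing accumulated signal and drawing no conclusion about when it began. Extra heat could alter the cells' responses, and the higher dose would use four times the stock for timing she does not need.

The procedure can stand as follows.

1. Seed equal numbers of cells in replicate wells for compound and vehicle, with uninfected wells for each to measure background and viability.
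2. Chill the plates and bind virus at MOI 5 for one hour at 4°C.
3. Remove the inoculum and add medium prewarmed to 37°C, containing compound or vehicle. Count this as time zero.
4. Hold all plates at 37°C for 24 hours.
5. Check viability, lyse the wells in equal volumes, and read them with the same settings.
6. Subtract the matching background and compare compound with vehicle across independent infections.

I approve the plan as written, at MOI 5 and 37°C.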